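When using traction force microscopy to ask whether a treatment raises or lowers epithelial traction, it is natural to compare groups at one matched coverage. But the effect can reverse between a nearly closed sheet and a closed one. In a ureteric bud cell line on fibronectin-coated 25 kPa gels, cells treated with the MEK inhibitor U0126 pull less than controls at about 80% confluence and more than controls at 100%. It is the controls that differ: expect their traction to be nearly three times as high at 80% as at 100%, while inhibited cells show no detectable change.

Loss of MEK/ERK activity alters traction, and deleting Mek1/2 raises it in primary ureteric bud cells grown out for 48 h on the same type of gel, though the decrease at 80% and the flat response rest on U0126 alone. Confluence itself may lower control traction, but that isn't established, as differences between culture runs could also shift the baseline. Defective mechanical sensing at adherens junctions and focal adhesions is a possible, unproven explanation for the flat response.

Don't assume that the reversal is either present or absent in primary cells, in knockouts, or with other epithelia, drugs or stiffnesses. In isolated pairs of the same line on 19.66 kPa gels, overnight 15 μM U0126 in serum-free medium lowers cell-cell force with no clear change in matrix traction, so don't infer a sheet's response from pairs.

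To check your own system, seed control cells from one passage at two densities on one gel batch, so that they reach about 80% and 100% on the same day. Measure root mean square traction over the cell-covered area, count cells per area, and repeat independently to see whether the baseline differs.

Measuring both control and treated cells at both coverages works to reveal a reversal. Run the four conditions together, with equal culture time and drug exposure, and keep nearly confluent fields separate from closed ones, because pooling can cancel opposite effects. Compare cell densities too, since equal coverage need not mean equal crowding. Plot absolute traction for each group to see which one changes. If controls differ while treated cells stay flat, report that pattern, and don't read higher traction at 100% as a general increase in contractility.

One matched, stated coverage is still right when your question concerns only that state. Before saying more broadly that a treatment raises or lowers traction, measure both groups at both coverages and report each result separately.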